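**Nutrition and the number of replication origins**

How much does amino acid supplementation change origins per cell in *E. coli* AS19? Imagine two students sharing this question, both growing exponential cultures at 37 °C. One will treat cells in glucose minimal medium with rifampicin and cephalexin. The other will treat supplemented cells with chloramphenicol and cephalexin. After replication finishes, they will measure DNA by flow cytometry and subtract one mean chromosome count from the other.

Their subtraction would mix the effect of nutrition with the effect of the antibiotic. A single AS19 culture can give a count roughly a quarter higher in chloramphenicol than in rifampicin, with tidy peaks in both samples. Since laboratories obtain differing results, the students must examine their own conditions instead of deducting a standard percentage.

They should grow three cultures in each medium and halve every one. One half receives 300 µg/ml rifampicin, the other receives 200 µg/ml chloramphenicol, and both receive 36 µg/ml cephalexin. After four hours or more at 37 °C, separate peaks and a qPCR origin-to-terminus ratio near one confirm completion. The decisive comparison is then between the mean chromosome counts of the two halves.

Agreement within replicate scatter in both media permits either drug. Failing that, the students should estimate the nutritional effect using just one drug that completes runout in both media. Provided rifampicin does so, they should use the rifampicin halves and state the treatment beside their result.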